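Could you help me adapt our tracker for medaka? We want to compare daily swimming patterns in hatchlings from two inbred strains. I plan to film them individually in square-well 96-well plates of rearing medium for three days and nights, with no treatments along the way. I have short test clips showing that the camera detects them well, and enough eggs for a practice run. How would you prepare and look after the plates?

Multi-day activity traces from open wells come from fish whose medium keeps changing. Evaporating a fraction f multiplies salt concentration by 1/(1 − f), and a daily top-up abruptly dilutes it again while disturbing the animals.

For zebrafish aged 4 to 7 days, the remedy is to seal the plate. They show no evident harm despite the apparent oxygen risk, and reportedly stay active longer, possibly because salinity is stable. That does not establish safety for medaka, so use your practice run to find out.

1. Split siblings between a sealed plate and an open one topped up with water daily.
2. To seal, fill to rim level, dry the rims, and press clear qPCR adhesive film around each well.
3. Set detection thresholds through the film, checking video under both lighting conditions.
4. Keep the film on, watch by camera, and stop if the fish appear distressed.
5. Exclude wells with bubbles or leaks, checking at both the start and the end.

If sealed hatchlings remain healthy and rhythmic through the last day, seal both strains, loading extras to cover exclusions.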